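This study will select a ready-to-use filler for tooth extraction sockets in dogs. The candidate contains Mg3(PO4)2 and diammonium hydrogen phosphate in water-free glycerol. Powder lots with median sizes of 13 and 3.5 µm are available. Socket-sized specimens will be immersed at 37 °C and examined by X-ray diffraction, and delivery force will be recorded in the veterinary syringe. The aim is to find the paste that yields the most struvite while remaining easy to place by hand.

Because the carrier is water-free, setting depends on water entering the specimen. Fine powder appears to restrict entry even at small dimensions, and may yield dittmarite with hardly any struvite. The coarse lot will therefore be the reference, despite its lower surface area.

1. We will prepare coarse, fine and 3:1 coarse-to-fine pastes in triplicate, all at 2.95 g/mL with salt at 20% of powder mass.
2. The primary outcome will be struvite content by Rietveld refinement on days three and seven. Dittmarite, newberyite and unreacted powder will also be fitted.
3. Conversion will be P/(P + 3R), where P sums the products' moles and R is moles of remaining Mg3(PO4)2. Similar conversion with less struvite will be read as a change of hydrate.
4. Handling will be judged by plateau force, since every paste may empty the syringe.

We will select the coarse paste if it handles acceptably, and otherwise favour the blend, which should flow better through improved packing. Support comes from a single recipe, so selection requires these checks and their repetition after storage.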